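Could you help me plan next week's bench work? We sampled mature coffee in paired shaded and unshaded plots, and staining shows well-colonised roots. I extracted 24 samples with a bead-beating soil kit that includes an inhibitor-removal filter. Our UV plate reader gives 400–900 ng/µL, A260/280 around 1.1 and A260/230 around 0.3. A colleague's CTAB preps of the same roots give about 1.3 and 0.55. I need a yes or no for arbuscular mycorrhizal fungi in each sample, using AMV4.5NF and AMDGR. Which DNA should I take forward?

Most people would choose the CTAB preps or extract again, but start with your kit DNA and let a trial PCR decide. Compounds that absorb ultraviolet light need not inhibit Taq once diluted, and this short, multicopy target needs little template. Expect the kit extracts to amplify, whereas CTAB preps can fail despite slightly better ratios.

Divide each reading by 20 to get its dilution factor, so 600 ng/µL means 30-fold. The readings are probably inflated, but such dilutions generally leave enough target. Put 2 µL into a 25 µL Taq reaction with 1 µM of each primer. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.

Accept a distinct band near 300 bp when the no-template control is blank. Retry failures with more and less template, and spike a reaction with amplifiable DNA to check for inhibition.

The supporting evidence is limited, so try a few extracts from each plot type first. Sequence a band to confirm its identity.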